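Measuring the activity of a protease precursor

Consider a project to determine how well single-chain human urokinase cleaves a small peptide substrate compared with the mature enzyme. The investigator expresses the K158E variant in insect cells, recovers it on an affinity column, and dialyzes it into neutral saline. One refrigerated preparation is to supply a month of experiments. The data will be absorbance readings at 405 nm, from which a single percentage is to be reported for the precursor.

Resistance to one protease does not make a bond uncleavable. K158E withstands plasmin, yet urokinase apparently cleaves it after Glu158 to release the normal activating N terminus. Several weeks at 4 °C may convert on the order of a percent of the stock. Because the precursor has at most a small fraction of a percent of full activity, simply sampling the stored tube gives an overestimate.

The essential precaution is reversible inhibition until the moment of use. Following dialysis, store the protein without delay in phosphate-buffered saline, pH 7.4, supplemented with 10 mM benzamidine. Begin every session by concentrating an inhibited aliquot and transferring it to inhibitor-free buffer by size exclusion. Incomplete removal causes an underestimate. Assay the eluate at once, and do not return it to storage.

Suitable initial conditions are 100 nM protein, 50 µM S-2444, and 37 °C, with a blank and a two-chain standard in parallel. The apparent active fraction is

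f = v / [kcat × E × S / (KM + S)],

where v is the molar rate after blank subtraction, E is the total enzyme concentration, and S is the substrate concentration. The standard supplies kcat and KM, typically about 8.5 per second and 44 µM.

Size exclusion does not separate the full-length one-chain and two-chain forms, so electrophoresis accompanies each session. Activation gives bands of roughly 36 and 24 kDa under reducing conditions. Bands of roughly 38 and 20 kDa under nonreducing conditions arise from self-cleavage at Lys135/Lys136, which alone does not activate.

Record f against storage time, beginning with new protein. Growth beyond replicate error warrants a new preparation even when no fragments are visible. A fresh sample indistinguishable from the blank is reported as an upper limit, since very weak activity remains possible.

Support for mutant activation is confined to modest rate changes and mass spectrometry. It can be checked by seeking tryptic peptides cut after Glu158, and by storing uninhibited protein beside an identically purified, uninhibited catalytic serine-to-alanine mutant, which should break down only if a foreign protease is present. Benzamidine has neither been proven over a month nor compared with freezing or acidic storage, so every batch needs its own time course.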